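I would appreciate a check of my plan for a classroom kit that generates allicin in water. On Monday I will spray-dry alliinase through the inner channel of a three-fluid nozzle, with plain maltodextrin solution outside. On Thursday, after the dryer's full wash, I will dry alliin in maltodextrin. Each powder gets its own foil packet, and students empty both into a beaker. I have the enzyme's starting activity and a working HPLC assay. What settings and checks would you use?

Your arrangement is fine as it stands. Alliinase in the inner channel costs yield when alliin is sprayed with it, probably because the small substrate diffuses into the core while the enzyme there is still wet and active. Your ingredients pass through a clean dryer on different days and stay apart until class. They cannot react during drying, so treat these as two ordinary drying jobs.

1. On Monday, prepare both feeds with 3% maltodextrin and add enzyme to the inner one. Save a little of that feed as an activity reference.
2. Pump each stream at 2.5 mL/min. Set the inlet to 120 °C and hold the outlet at 50 °C or below. Alliinase generally keeps nearly all its activity when dried gently in this carrier.
3. Dissolve some powder and compare its initial reaction rate with that of the saved feed, using fresh alliin and equal amounts of enzyme. If activity has dropped substantially, review the outlet temperature and feed handling.
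4. On Thursday, dry the alliin at 1–4% of its carrier's mass, using the same temperatures. Measure the alliin content of the collected powder.
5. Fill the packets to supply about one part enzyme to ten parts alliin by mass, adjusting for the activity you measured.
6. Rehearse the lesson by dissolving one packet of each, waiting an hour, and measuring allicin. The most you can obtain is 0.46 mg per milligram of alliin.
7. If the result is low, add fresh enzyme to the beaker. A rise means the kit needs more active enzyme. Otherwise, recheck the alliin content and fill weight.
8. Seal the packets promptly and keep them dry. Test a stored pair shortly before term to confirm that the kit still performs.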